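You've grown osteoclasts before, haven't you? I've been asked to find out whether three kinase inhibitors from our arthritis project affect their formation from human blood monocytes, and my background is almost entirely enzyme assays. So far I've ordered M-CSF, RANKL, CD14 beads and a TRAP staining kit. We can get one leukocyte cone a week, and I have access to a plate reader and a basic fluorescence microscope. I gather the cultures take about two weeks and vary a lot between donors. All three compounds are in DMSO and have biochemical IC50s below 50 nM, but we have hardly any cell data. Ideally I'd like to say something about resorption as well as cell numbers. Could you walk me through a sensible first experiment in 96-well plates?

I'd start with a TRAP dose response and a parallel resorption plate, so order bovine bone slices now.

Seed fresh CD14 cells at 50,000 per well in 200 µL alpha-MEM with 10% FBS and 25 ng/mL M-CSF, filling the outer wells with PBS. After three days, add 50 ng/mL RANKL and the compounds, keeping M-CSF throughout. Try 1, 10, 100, 1,000 and 10,000 nM in triplicate, since cellular ATP often weakens potency. Match DMSO at 0.1%, include vehicle and no-RANKL controls, and refresh everything every two to three days.

Watch daily from the fifth day of RANKL and fix once vehicle wells contain plenty of giant cells, because they die soon afterwards. Stain with TRAP and DAPI, then count positive cells with at least three nuclei. A resazurin reading before fixation, alongside a dosed plate with M-CSF alone, helps flag precursor toxicity.

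Run the bone slices for 14 to 21 days with RANKL, swab off the cells, stain with toluidine blue and measure pit area. Fewer osteoclasts will mean fewer pits, so testing resorption itself needs extra slices dosed only after fusion.

Repeat with at least three donors, normalizing each to its own vehicle. Keep one serum lot throughout, as lots differ considerably, and freeze spare monocytes so you can return to good donors.

If a compound looks inactive, add wells next time that first receive it two or three days after RANKL, before fusion. Continuous dosing will probably catch an effect, but it could miss one if the cells adapt or the kinase has opposing early and late roles.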